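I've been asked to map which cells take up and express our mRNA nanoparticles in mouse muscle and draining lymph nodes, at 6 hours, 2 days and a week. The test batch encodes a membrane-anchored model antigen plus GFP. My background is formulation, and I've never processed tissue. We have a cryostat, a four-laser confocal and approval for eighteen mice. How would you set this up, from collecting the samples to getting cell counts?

I'd use fixed frozen sections, stained for GFP, the antigen and cell markers. Allocate three mice to a pilot, four to each time point and three to buffer controls, one per time point.

1. Add about 0.1 to 0.2 mol% DiD if your particles are lipid, since GFP reports only expression. The dye can transfer, so it approximates uptake.
2. Inject a consistent, marked site within your approved protocol, typically 1 to 5 µg mRNA in 20 to 30 µl into gastrocnemius. Collect pilot tissue at about 24 hours, and ask a histologist to watch your first cutting session.
3. Collect the muscle and the popliteal, inguinal and iliac nodes. Fix in 4% paraformaldehyde at 4°C, about 4 hours for nodes and overnight for muscle.
4. Sink in 30% sucrose, embed in OCT, freeze in dry-ice-cooled isopentane and store at minus 80°C.
5. Cut 10 to 12 µm sections onto charged slides at about minus 20°C. Sample muscle transversely every 300 µm, since expression is patchy, and nodes every 100 µm.
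6. Block with 5% serum and 0.1% Triton, apply primaries overnight at 4°C and secondaries for an hour, then use aqueous mountant. On DiD slides, omit detergent, which extracts the dye.
7. Use DAPI, anti-GFP and two markers per slide, or one marker plus DiD. Start with laminin, CD45, F4/80 and Ly6G for muscle, and CD169, CD11c, B220 and LYVE-1 for nodes. At each time point, stain one series for antigen and GFP together, and score double-positive, antigen-only and GFP-only cells.
8. Take tiled overviews, then systematically spaced 40x stacks at fixed settings. Set thresholds on buffer controls and check bleed-through with single stains.
9. Segment cells in QuPath, check some by hand and count muscle fibres separately by laminin outline. Report positives per mm² and percentage of each cell type, from three to five sections per tissue, with the mouse as the replicate.

Expect much less GFP by a week. Your antigen may or may not outlast it, so check the co-stained series before staining the rest. If the antigen-only share rises with time, GFP alone may undercount later samples, so include antigen in your cell marker panels. Report antigen-only cells separately, since cells can also capture antigen without expressing it.

If precise immune cell percentages matter more than location, flow cytometry is better for nodes, where tightly packed cells are hard to segment.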